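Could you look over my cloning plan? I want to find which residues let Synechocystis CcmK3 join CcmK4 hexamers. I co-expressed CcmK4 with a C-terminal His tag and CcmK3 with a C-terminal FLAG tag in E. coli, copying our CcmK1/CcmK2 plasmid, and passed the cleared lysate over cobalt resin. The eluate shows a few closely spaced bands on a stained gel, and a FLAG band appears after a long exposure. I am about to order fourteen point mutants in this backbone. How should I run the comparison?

Rebuild the parent before ordering anything, with His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3.

Your layout suits CcmK1 and CcmK2, but it underreports this pair. C-terminally tagged CcmK4 appears to be proteolysed, which would explain your extra bands, and its recovery drops when CcmK3 is present. Tagging both proteins at the same end also weakens the partner signal. If wild type is barely visible, mild and severe mutants will look equally blank.

1. Express each subunit alone with a short tag at either end, and look for extra bands and insolubility. Keep CcmK3 even if it pellets, because CcmK4 can rescue it.
2. Co-express the recommended layout beside your current one, ideally with the other two combinations of termini. Give each gene its own T7 promoter and terminator, grow at 37°C, and induce with 0.2 mM IPTG for three to four hours.
3. Include His-tagged CcmK4 with FLAG-tagged CcmK4 to show what efficient mixing looks like.
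4. Purify everything in parallel and inspect the bait first. An eluate without CcmK4 cannot tell you whether the proteins are compatible.
5. Blot for FLAG, and make your mutants in the layout that gives intact, abundant bait and the strongest partner band.

Expect mostly CcmK4 on the stained gel and a clear FLAG band weaker than the control. The eluate holds CcmK4 homo-hexamers along with mixed hexamers, which usually contain just one CcmK3. The monomers have similar masses, so you may see no doublet. To establish that they share a hexamer, isolate that species by native mass spectrometry and dissociate it into monomers.

The evidence on tag position is qualitative, and neither the size nor the mechanism of the same-end penalty is known, so keep the side-by-side check. Your results will describe association in E. coli and will not prove incorporation into native shells.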